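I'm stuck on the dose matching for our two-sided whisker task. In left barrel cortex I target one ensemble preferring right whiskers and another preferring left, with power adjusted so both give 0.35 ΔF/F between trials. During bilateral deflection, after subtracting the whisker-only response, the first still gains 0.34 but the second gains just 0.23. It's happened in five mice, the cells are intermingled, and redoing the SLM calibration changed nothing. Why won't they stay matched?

Your matching is probably fine, and the deflection is selectively suppressing the second ensemble. In left barrel cortex, cells preferring right whiskers get strong excitation alongside inhibition, and their light and whisker responses add roughly linearly. Those preferring left, like untuned cells, likely get mostly inhibition, so the same light adds less. Five mice, intermingled cells and recalibration make optics unlikely.

To check, interleave light during right, left, bilateral and no deflection at three or four powers. Suppression that grows with right whisker strength and spares the best-driven cells supports this. If the shortfall instead tracks total fluorescence, suspect saturation and match lower, around 0.2.

If you need equal added activity, titrate during bilateral deflection, rechecking off-target activation, or turn the first ensemble down to 0.23. Keep the original condition too, because that asymmetry may be a result.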